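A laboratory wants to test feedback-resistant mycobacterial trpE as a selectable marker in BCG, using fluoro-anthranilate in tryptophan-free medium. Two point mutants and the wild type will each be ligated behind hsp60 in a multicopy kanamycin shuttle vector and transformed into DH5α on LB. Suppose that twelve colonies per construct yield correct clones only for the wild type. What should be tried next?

Begin with what the plasmid does while it is being built. It directs continuous production of an enzyme that ignores its normal stop signal. Any cell making such an enzyme risks running short of the substrate or accumulating the product, and a cloning plate then becomes a selection against the intended construct.

The hsp60 promoter is active in DH5α, where unregulated TrpE could deplete chorismate or overproduce anthranilate. The wild type still obeys tryptophan, and its recovery shows that the cells and method work. Picking another hundred colonies is unlikely to help, and a usable marker might be abandoned without ever reaching BCG.

These variants can be unobtainable in DH5α yet recoverable in BCG. Toxicity is the probable reason, though it has not been tested directly, and neither rich medium nor the absence of the partner subunit should be trusted to prevent it. The next attempt should therefore omit E. coli.

Prepare electrocompetent BCG, and repeat the ligations with dephosphorylated vector. Desalt them into water and electroporate in a 0.2 cm cuvette, starting at 2.5 kV, 25 µF and 1,000 Ω. Plate the whole recovery on 25 µg/mL kanamycin and allow three weeks. Identify candidates by PCR across a vector-insert junction, then sequence amplicons covering the promoter and entire insert.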